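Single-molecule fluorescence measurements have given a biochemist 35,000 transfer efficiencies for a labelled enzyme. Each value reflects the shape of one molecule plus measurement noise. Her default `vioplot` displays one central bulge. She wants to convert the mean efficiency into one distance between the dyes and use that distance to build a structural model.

Two equally populated shapes would put her mean between them, describing neither. With Gaussian noise σ, their efficiencies form two peaks once separated by over 2σ. Gaussian smoothing adds variance h², raising that requirement to 2√(σ² + h²). Real peaks can thus vanish, and default `vioplot` can conceal separations near 2.5σ despite abundant data. Textbook bandwidths need not match its smoothing. Before converting, she should run `diptest::dip.test(x)`, which needs no bandwidth, and examine `DataVisualizations::MDplot(x)`. A small p-value argues against modelling one distance, while a large one cannot prove one shape.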